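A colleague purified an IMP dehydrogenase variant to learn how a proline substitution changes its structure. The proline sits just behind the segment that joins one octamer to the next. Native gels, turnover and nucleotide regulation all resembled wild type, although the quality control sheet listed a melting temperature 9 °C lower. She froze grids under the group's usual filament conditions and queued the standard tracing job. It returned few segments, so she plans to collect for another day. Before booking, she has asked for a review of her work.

The booking should wait until the existing micrographs have been searched for free octamers. A tracer looks for long objects, so a low yield says little about how much protein is in the ice. Another day of the same processing could overlook the main population again.

Her assays never established that the variant makes filaments. Octamers can turn over substrate and respond to nucleotides on their own. A native gel can reveal a clear shift to smaller species, but an unchanged pattern does not guarantee polymers after dilution and freezing. The location of the proline and the early melting are the more useful clues.

She should first map the proline onto the assembled structure. If it positions the backbone at the contact or reorients when octamers join, it counts as an interface residue despite lying outside the joining segment.

Next, she should repeat the melt beside wild type and, if available, a known nonpolymerizing variant. Subtracting the wild-type melting temperature from the variant's currently gives a ΔTm of −9 °C. That is a warning without being proof, since a loosened domain could give the same shift.

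The essential step is to repick with blobs sized to one octamer. The box should span 1.5–2 times its longest axis, or 225–300 Å if her model measures 150 Å. A second, larger pick will catch paired octamers. Neither set should have helical symmetry imposed.

She should then read the reference-free classes alongside the raw images, and resume tracing only if filaments are visible. Wild type frozen in identical buffer at identical concentration will show whether their absence is specific to the variant. Mass photometry or a concentration series can help tell weak binding from damage on the grid. Each nucleotide condition needs its own solubility check and screen.

Support for this precaution is still thin, and altered interfaces sometimes assemble well. Repicking tests it without using any microscope time.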